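Tests built on one assumption fail together when it fails.

Yeast growing beside a killer strain may show no cleared zone, no death staining and no loss of colonies, yet respond by elongating. All three tests assume that responding means dying or ceasing to grow.

Two surface proteins normally dwindle as red blood cell precursors mature. Under heme deficiency both can dwindle in immature-looking cells, perhaps through iron overload. In both examples, only a different kind of observation exposes the mistake.

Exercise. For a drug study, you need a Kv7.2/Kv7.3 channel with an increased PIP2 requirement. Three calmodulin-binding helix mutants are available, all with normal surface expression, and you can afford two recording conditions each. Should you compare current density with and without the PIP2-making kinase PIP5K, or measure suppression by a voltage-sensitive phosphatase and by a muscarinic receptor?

Solution. The second option offers two tests, but both assume that a needier channel loses current more readily. Like the yeast scores and the paired proteins, they can mislead together, here possibly because slow PIP2 exchange blunts both. You might discard the very mutant you want.

Choose the first option. Though documented at only one residue, resistance to both forms of depletion can accompany a greater PIP2 requirement. With channel DNA and subunit ratios fixed, record at +40 mV and divide mean density with PIP5K by mean density without. Pick a mutant with low basal current, complete rescue and a ratio clearly above wild type's, about 1.5. Treat any later decay and recovery measurements as separate kinetic properties.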